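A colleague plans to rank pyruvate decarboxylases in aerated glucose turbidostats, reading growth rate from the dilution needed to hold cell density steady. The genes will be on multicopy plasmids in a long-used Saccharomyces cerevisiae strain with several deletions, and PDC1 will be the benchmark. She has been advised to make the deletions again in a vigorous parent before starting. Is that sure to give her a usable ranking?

Yes, a fresh host has worked in practice, but hers must still be tested. Other strain changes may contribute to the benefit, and rebuilding has not been compared with other fixes.

Without it, she risks a host that holds all rescues to one slow rate, even across a roughly 30-fold range of activity. A turbidostat will faithfully report that rate, and weak enzymes will match her benchmark. Moving from such a host to a better one can about double native rescue and spread the candidates apart.

She should first find out whether she needs to rebuild. In the turbidostat medium, she should grow replicates of the wild-type parent and the old host with empty vector, PDC1 or a weak but functional enzyme. If PDC1 recovers most of the parental rate, say 70%, and clearly exceeds the weak enzyme, the old host will do. Ambiguous separation calls for confirming assays.

If PDC1 falls far short, she should rank by extract activity, or rebuild with Cas9 and repeat those controls. She should then select her enzyme from the leaders by measuring activity and product.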